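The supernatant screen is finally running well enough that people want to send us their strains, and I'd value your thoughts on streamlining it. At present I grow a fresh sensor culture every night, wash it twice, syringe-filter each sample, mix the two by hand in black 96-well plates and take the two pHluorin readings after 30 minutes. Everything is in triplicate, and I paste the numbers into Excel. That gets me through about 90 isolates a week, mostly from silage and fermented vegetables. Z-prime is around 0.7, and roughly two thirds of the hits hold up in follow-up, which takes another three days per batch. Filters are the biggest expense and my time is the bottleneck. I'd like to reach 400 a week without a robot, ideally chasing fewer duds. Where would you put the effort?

I'd put the effort into dropping the filters and triplicates from the first pass, neutralizing up front, and keeping everything in 96-well format.

1. Grow isolates in deep-well blocks, spin at about 4,000 g for 15 minutes and transfer the upper supernatant with a multichannel. A few remaining cells rarely matter in 30 minutes. Save filter plates for ropy strains that won't pellet.
2. Bring supernatants to pH 5.5 to 6.5 with a pretested volume of NaOH, and spot-check. Acid is your likeliest source of duds, and can also hide real hits by erasing pHluorin's two peaks, even in buffer.
3. Screen single wells, which your Z-prime supports. With 16 wells for medium and nisin controls, 400 isolates fit on five plates.
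4. Freeze a large batch of washed sensor at minus 80 °C in single-use aliquots with 15% glycerol. Thaw, spin once and resuspend. If the response suffers, stay with fresh cells and try one wash.
5. Retest hits the same day, filtered, adjusted precisely to assay pH and in triplicate, with a cell-free blank and a matched lactic acid control. Loss of activity with proteinase K helps prioritize peptides, though some resist it.
6. Have a script or Excel template import the reader files, calculate ratios and flag hits. Add a 440 nm excitation reading, which should fall below the mean of the other two. Otherwise, check that well's pH and retest, even if it looks negative.

Before switching, run one plate of known positives, negatives and past duds both ways. Watch the weak positives, since production can change in deep wells. Ask collaborators to send strains already arrayed in your layout.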